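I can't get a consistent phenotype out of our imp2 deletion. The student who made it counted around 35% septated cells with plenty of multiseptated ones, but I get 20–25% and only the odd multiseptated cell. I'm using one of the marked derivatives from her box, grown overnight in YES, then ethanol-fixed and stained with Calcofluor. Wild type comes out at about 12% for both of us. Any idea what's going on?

My best bet is that the derivative differs from the strain she scored, through a suppressor or something crossed in with the marker. Sick cytokinesis mutants readily accumulate suppressors, and tagged ring or septum proteins can modify the phenotype. Check the full genotype for GFP-Bgs1, which partly rescues septation in pxl1Δ and might do so in imp2Δ. Your matching wild-type counts argue against staining trouble.

Streak her original deletion and your derivative from the freezer, confirm both by PCR, and score three colonies of each side by side. Use her growth temperature and keep cultures below OD600 0.5, since temperature and overnight overgrowth are the next suspects.

If only the derivative is mild, use the original, or backcross and compare fresh segregants with and without the marker. If both are mild, match her conditions and check how she counted chains and clumps. Failing that, remake the deletion.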